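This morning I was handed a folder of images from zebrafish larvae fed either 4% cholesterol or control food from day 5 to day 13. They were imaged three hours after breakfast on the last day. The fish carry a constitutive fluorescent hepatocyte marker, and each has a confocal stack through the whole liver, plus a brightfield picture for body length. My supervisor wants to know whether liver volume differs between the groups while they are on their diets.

My first thought is whether that breakfast matters. It would if I were counting dark livers under transmitted light. Opacity in cholesterol-fed larvae becomes more consistent over about 48 hours without food, so recently fed responders can look clear and go uncounted.

Here, though, I am measuring volume from a fluorescent marker. It outlines the liver whether the organ looks dark or clear, so no larva will be missed for lack of opacity. The question also concerns animals that are still eating, and two days without food could change the very size I am meant to measure. These images suit the job.

I will do the ordinary analysis. After masking the diet labels, I will segment every stack by the same rule and multiply the number of liver voxels by the voxel volume. Then I will compare the diets, accounting for body length, since bigger larvae tend to have bigger livers, and for clutch if there is more than one. I will report liver volume in fed larvae, without claiming that size alone shows fat accumulation.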